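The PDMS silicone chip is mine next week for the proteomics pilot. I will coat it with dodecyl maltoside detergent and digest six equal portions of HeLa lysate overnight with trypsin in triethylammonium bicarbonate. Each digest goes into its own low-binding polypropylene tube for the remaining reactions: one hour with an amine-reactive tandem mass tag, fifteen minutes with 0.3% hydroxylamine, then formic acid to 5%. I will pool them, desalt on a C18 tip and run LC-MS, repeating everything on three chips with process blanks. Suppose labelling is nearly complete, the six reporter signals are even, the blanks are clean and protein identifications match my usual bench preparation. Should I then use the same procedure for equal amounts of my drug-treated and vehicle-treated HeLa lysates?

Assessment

Six identical portions would give even reporters even if tags reached the wrong peptides after pooling, so the first question is whether labelling has really stopped by then. Any tag still active could blur a true drug effect. However, 0.3% hydroxylamine is roughly 90 millimolar, well above usual tag concentrations, and it rapidly consumes the ester left after an hour of labelling and hydrolysis. Formic acid then protonates the peptide amines, making them unreactive. Both steps happen in separate tubes, and the attached tags are held by stable amide bonds, so each sample's identity is fixed before mixing.

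The acid itself can formylate peptides or cleave them beside aspartate, but those reactions become substantial with concentrated acid, heat or long exposure. At 5% followed by desalting they should be minor and shared across channels, and serious damage would have lowered your identifications.

Overnight on the chip, PDMS can pass water vapour, adsorb protein and release silicone oligomers. Your detergent coating limits adsorption, and the pilot tests the consequences of all three over the full incubation. Uneven losses would disturb the reporters, heavy losses would cost identifications, and appreciable contamination would show in the blanks. Good results on three chips would leave little room for any of these.

What changes with the real samples is the drug and the biology it alters. PDMS absorbs small hydrophobic molecules, which would matter if you were dosing living cells on it. Your cells have already been treated and lysed, so absorbing leftover drug cannot undo their response. Equal amounts of the same kind of lysate also present essentially the same load to the surface, trypsin and tag, so the pilot's digestion and labelling performance should carry over.

Yes, if the pilot turns out as you describe, use the same procedure for your treated and vehicle lysates. I am quite sure it is a sound basis for that comparison.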